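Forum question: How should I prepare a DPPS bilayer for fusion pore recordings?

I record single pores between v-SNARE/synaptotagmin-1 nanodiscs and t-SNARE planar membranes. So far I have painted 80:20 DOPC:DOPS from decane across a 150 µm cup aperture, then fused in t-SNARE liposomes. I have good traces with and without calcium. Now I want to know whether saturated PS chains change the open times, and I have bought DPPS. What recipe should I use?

Best answer: Deliver the lipids from water. DPPS dissolves too poorly in decane, so painting risks failed or DPPS-poor membranes, and staying with DOPS removes the chain packing you want to test.

Suspend 80:20 DOPC:DPPS in water at 30 mM. Mix 5 µL with 1 µL of t-SNARE liposomes and vacuum-dry it over the aperture for 60 minutes. Fill the cup with buffer, press its top to unplug the hole, fill the cis chamber, and reseal with a brush dipped in plain decane. Remake your DOPS controls this way too.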